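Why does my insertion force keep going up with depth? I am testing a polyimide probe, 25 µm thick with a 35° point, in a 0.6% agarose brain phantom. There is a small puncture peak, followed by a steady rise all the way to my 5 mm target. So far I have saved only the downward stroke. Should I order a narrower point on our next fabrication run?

Hold the order until you know the cause. Tips like yours usually cut straight cracks, with nearly flat force over the first 1.5 mm. Blunter ones can form conical cracks and compress the gel, multiplying the slope by tens. At your depth, though, friction may matter, and sharpening might achieve little. Film the crack using DiI (2 mg/mL in ethanol), with both bare and lubricated probes. If cracks stay straight while lubricant cuts the force severalfold, suspect friction. If cones appear, revisit the tip. Findings vary between labs, so trust your own footage.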